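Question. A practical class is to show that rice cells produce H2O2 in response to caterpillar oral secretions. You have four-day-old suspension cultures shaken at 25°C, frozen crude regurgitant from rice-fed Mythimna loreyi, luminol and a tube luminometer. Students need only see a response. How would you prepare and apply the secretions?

Model answer. A raw biological fluid will enter a sensitive detection reaction, and its other ingredients could weaken the signal. In sequencing work, for instance, an enzyme that opens hairpin adapters cuts poorly in an unpurified ligation, probably because of something carried over.

To spoil this demonstration, interference would have to leave no measurable rise. That can happen with rice leaf strips, whose burst is hidden because crude secretions suppress luminol light. The class, however, has suspension cells, which give a measurable burst with crude secretions at 1:500.

I would therefore thaw the regurgitant and add it directly at 1:500, giving control cells the same volume of water. Students should read both before treatment and at intervals afterwards, then compare the rises.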